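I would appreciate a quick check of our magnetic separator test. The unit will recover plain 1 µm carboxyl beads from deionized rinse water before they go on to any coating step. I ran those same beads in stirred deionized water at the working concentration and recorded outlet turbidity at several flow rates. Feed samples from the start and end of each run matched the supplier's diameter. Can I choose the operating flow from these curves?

Yes, use the curves as they stand. Convert turbidity to concentration with your bead calibration, calculate capture as 1 − outlet concentration/feed concentration, and choose the fastest flow that meets your recovery target for a full batch, with your normal margin. Water tests can flatter a separator when RNA-loaded oligo(dT) beads clump in water but run singly in their SDS process buffer. Your beads are plain carboxyl particles without RNA, which stay separate in water, as your sizing confirms. Water is also your working liquid, so the test represents the job.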